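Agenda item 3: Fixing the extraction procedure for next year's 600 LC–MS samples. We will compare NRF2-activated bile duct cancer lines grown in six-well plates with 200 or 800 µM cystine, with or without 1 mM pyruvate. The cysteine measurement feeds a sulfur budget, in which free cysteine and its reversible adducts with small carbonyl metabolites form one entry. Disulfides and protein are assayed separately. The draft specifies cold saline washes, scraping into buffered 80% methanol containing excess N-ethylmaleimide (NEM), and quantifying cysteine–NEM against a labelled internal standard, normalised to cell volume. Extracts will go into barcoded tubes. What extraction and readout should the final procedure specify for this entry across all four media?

We should start with what NEM does to the pool we want. NRF2-activated cells import cystine readily, so at 800 µM they may accumulate considerable cysteine, some of it bound reversibly to pyruvate or other carbonyls. Excess NEM removes free thiol and pulls those equilibria towards release. That would spoil a measurement of free cysteine alone, with a bias that varied between media. Our budget, however, puts free and reversibly bound cysteine in one entry, so the conversion works in our favour.

Could release be incomplete? Hemithioacetals and hemithioketals exchange rapidly and should be captured readily. Ring-closed thiazolidines open more slowly, so they are the remaining uncertainty, particularly if we keep the extract cold throughout. Trapping is effectively irreversible, though, and giving the buffered extract time at room temperature favours their recovery. Measuring each adduct separately would mean quantifying unstable species that shift during extraction, only to add them together again.

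We also need to avoid taking sulfur from other entries. NEM does not reduce disulfides, and it blocks the thiols that would otherwise oxidise or exchange with them. Methanol precipitates protein, while glutathione gives a different NEM derivative. Glutathione consumes reagent, but the specified excess covers that. Adding a reductant would import disulfide cysteine and count it twice.

The remaining differences between media look manageable. Cold saline washes remove external cystine and pyruvate, the labelled standard corrects for ion suppression, and cell volume accounts for changes in cell size.

We should keep the drafted washes, buffered methanol–NEM extraction and internally standardised cysteine–NEM readout for all four media, normalised to cell volume. Specify a uniform one-hour room-temperature hold before freezing to favour adduct release. Report the result as free plus NEM-releasable cysteine, with no separate adduct signals added. We are fairly confident that this fits the entry, though less certain about slowly opening rings.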